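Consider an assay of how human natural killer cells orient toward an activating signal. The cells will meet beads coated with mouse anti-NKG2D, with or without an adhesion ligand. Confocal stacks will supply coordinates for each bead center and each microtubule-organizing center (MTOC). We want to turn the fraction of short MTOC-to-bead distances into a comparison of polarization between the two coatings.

Begin with the ways a short distance can arise. The MTOC may approach an external bead, or the bead may lie inside the cell near the MTOC. Engulfment of anti-CD3 beads is known in Jurkat and primary human T cells, so here it is a possibility to test.

Let u be the fraction of beads enclosed or deeply wrapped, q the fraction of those scoring close, and p the fraction of external beads scoring close. The measured fraction is

F = (1 − u)p + uq.

We want p, but F − p = u(q − p). Distances alone supply neither u nor q, so even the direction of any bias is unknown. Its size cannot exceed u, which we can measure.

Apply fluorescent anti-mouse IgG to fixed, unpermeabilized samples. Free beads must label, while enclosed beads will not. With a membrane stain, sort 50–100 contacts per coating in z-stacks into external, deeply wrapped and enclosed.

When u is large, the remaining cells may be unrepresentative. Therefore, score external beads and report exclusions if u is small and similar for both coatings. Otherwise, present the ligands on flat glass.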